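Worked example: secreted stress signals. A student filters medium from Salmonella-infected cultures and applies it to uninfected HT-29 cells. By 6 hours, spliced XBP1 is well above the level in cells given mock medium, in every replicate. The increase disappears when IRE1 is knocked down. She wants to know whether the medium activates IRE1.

Spliced XBP1 appears only when IRE1 cuts the transcript and the ligase RTCB rejoins it. A flat result can therefore hide active IRE1 in infected cells that lose RTCB. Evidence for this is mixed, so check phospho-IRE1 and RTCB whenever infected cells fail to splice.

These recipient cells are uninfected, and their splicing rises, so both steps evidently work. The ordinary reading holds. Calculate spliced/total XBP1, compare it with time-matched mock, and report that the medium activates the IRE1 RNase at 6 hours, citing the knockdown for specificity.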